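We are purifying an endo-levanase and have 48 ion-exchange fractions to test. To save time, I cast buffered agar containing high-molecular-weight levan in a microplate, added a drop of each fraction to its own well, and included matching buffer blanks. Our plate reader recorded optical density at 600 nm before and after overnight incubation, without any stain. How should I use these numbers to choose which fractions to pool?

Flag wells whose optical density either rose or fell beyond the variation among blanks. Partial digestion can make levan agar scatter more light, while concentrated enzyme can clear it, so selecting only decreases could discard active fractions. Inspect unchanged wells too, since clear and cloudy patches might cancel. Melt plugs from candidate and blank wells, run thin-layer chromatography, and pool fractions giving oligosaccharide ladders absent from the blanks. The dose needed for clearing is unknown, so check a dilution series this way before adopting a numerical cutoff.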